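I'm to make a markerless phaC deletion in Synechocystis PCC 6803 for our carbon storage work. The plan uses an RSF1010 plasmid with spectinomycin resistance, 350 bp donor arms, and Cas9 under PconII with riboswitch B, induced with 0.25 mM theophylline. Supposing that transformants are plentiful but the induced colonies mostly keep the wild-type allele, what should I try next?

This design is built to keep a dangerous activity quiet until it's wanted. Turning such a system down tends to lower its working output along with its background, so it can be harmless when off and inadequate when on.

Here the activity is Cas9, and the workload is roughly twenty chromosome copies per cell. Plentiful transformants would only tell me that the off state is tolerable. PconII probably supplies too little enzyme to finish the job, and I could waste weeks blaming the donor or deciding that the cells need phaC.

So I'd keep the tight switch and put a strong promoter before it: Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. I'd plate fivefold dilutions of fresh transformants with and without 0.25 mM theophylline, alongside a control lacking Cas9 expression. I want heavy killing on induction and, after 10–14 days, green survivors with no wild-type allele. While rebuilding, I'll add PnrsB driving LVA-tagged MazF, so that I can cure the plasmid on nickel.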